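Anyone following radiolabelled cells by PET would be inclined to read a bright spine as a sign that cells had settled there. However, dying cells give up their radioactive metal, which circulates and accumulates in bone by itself. Imagers counter this with a drug that binds the freed metal for excretion.

The difficulty is a general one. An instrument detects a label whether or not its carrier came along, so any site that concentrates escaped label gains false arrivals. We ask users to consider this when booking work like the following.

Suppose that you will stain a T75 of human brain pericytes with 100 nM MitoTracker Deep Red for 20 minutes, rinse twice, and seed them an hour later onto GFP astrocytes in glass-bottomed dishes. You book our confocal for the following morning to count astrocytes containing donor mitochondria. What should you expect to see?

Expect more positive astrocytes than transfer can account for. The dye is your radioactive metal, and the astrocytes' resident mitochondria are the bone. Your donors needn't die to release it, since living cells continue to do so after rinsing. An evenly lit astrocyte network suggests this leakage, and could hide the few discrete organelles that really crossed over.

You have an option that the PET method doesn't rely on: letting most of the releasable label leave before the experiment starts. Stain the day before mixing. Rinse with PBS, wash five times with 10 mL medium, and leave the attached pericytes in 12 mL dye-free medium at least overnight, preferably for 24 hours. Discard that medium, rinse, harvest, and wash the pellet twice. Please also bring astrocytes cultured beneath stained and unstained donors in 0.4 µm inserts, so that we can check that they are equally dark.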